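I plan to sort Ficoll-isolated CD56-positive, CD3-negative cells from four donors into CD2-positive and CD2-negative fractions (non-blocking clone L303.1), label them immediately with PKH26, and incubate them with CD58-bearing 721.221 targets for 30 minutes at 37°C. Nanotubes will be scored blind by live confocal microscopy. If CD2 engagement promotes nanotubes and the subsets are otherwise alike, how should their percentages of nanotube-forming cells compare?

Your positive fraction will enter the assay carrying antibody on the very receptor you are testing, so that is the first thing to weigh. To erase the difference, it would have to prevent much of the binding to CD58, which a non-blocking clone should not do. It could instead stimulate the cells, but activation through CD2 generally needs particular antibody pairs or further cross-linking. A single sorting antibody is unlikely to dominate a 30-minute assay. If you want reassurance, compare unsorted NK cells with and without it.

The other question is whether a method most easily applied to large, activated cultured cells transfers to freshly sorted ones. It relies on a brightly labelled membrane and on cells that contact a target and then pull away. PKH26 inserts into lipid regardless of CD2 expression, so tubes should be equally visible in both fractions. Fresh NK cells also readily conjugate with 721.221 cells, which lack classical HLA class I. They are smaller and less motile than activated cells, and sorting followed by serum-free labelling adds stress, so absolute counts may be modest. Both fractions receive that handling, however, and it would have to suppress tubes almost entirely to hide the comparison. Keep the labelling brief and check viability afterwards.

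On your assumptions, you should see a higher percentage of nanotube-forming cells in the CD2-positive fraction, with the same direction expected within each donor even if their baselines differ. The CD2-negative fraction should still form some, because other receptors, including LFA-1 and 2B4, support contact with these targets. The size of the gap cannot be predicted from the information given. Blocking CD58 should narrow it, mainly by lowering the CD2-positive value, which would tie the difference directly to CD2 engagement.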